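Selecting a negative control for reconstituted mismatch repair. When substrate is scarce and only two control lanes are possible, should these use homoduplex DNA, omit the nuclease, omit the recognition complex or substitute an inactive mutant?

I'd use one lane without the recognition complex and one without the nuclease, both on the heteroduplex. The first shows how much nick translation, strand displacement or excision can bypass mismatch recognition. The second shows whether the signal needs your nuclease, and is the baseline for its activity. Don't subtract the first as a fixed background: with yeast proteins, Msh2-Msh6 suppresses Pol delta strand displacement by binding PCNA. The lane without nuclease can therefore be nearly blank, although excess PCNA lets displacement product return.

If you have a well-behaved inactive mutant, use it in the second lane when your claim concerns catalysis, since it preserves the protein's binding and scaffolding roles. It can also block other activities, so omission is simpler to interpret.

Homoduplex deserves that lane when you measure excision or incorporation, but says little about repair scored by restriction site restoration. Make up omissions with storage buffer, and consider half-volume reactions to stretch the substrate.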